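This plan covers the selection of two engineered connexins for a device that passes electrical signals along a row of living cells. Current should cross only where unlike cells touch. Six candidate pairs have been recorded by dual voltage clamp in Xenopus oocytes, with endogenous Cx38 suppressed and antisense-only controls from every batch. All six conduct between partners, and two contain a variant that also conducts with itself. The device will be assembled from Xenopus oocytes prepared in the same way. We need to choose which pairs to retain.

Select directly from the oocyte recordings, and drop or redesign the variants whose self-coupling exceeds background. An oocyte positive needs a second opinion when the protein is destined for a mammalian circuit, because self-coupling in oocytes can be undetectable in mammalian cells, although evidence for that is sparse. That concern requires a change of host. Our device uses the same cells and preparation as the screen, so these currents are the ones it would experience.

The analysis will proceed as follows.

1. We will apply the same recording-quality criteria to every condition and calculate junctional conductance as junctional current divided by the voltage difference between the cells.
2. For each candidate, we will compare the partner combination and both self-combinations with batch-matched antisense-only controls. Each oocyte pair will count as one observation. We will use rank-sum tests corrected for multiple comparisons and report effect sizes with confidence intervals.
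3. We will check that every variant that is silent with itself conducts with its partner in the same batch. This shows that functional protein reached the membrane, so the silence is not a trafficking failure.
4. We will set the largest tolerable leak from the device's signalling requirements. A candidate will pass if its partners conduct and both self-combinations remain at background, with upper confidence limits below that leak. Wide intervals will call for more recordings.
5. We will reject the two self-conducting candidates if these comparisons confirm their currents. No mammalian assay is needed, since a negative in HEK cells would not remove a leak between oocytes.
6. We will rank the remaining candidates by conductance, voltage gating and rectification.
7. We will assemble rows with the best pair, alongside rows expressing each variant alone and rows with no added connexin. Only the rows with alternating partners should transmit the signal.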